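How much can I learn from one mutant? I've been reading about R509H, meant to stop the kinase BRAF from pairing. It also weakens the binding of some inhibitors, probably because the interface and drug pocket are coupled, so a vanished drug response can be wrongly credited to pairing.

Likewise, mutating a membrane protease's catalytic aspartates stops cleavage but can also release a partner that it protects simply by holding it. Cleavage then gets credit for the protection. Each mutation removes more than its label says.

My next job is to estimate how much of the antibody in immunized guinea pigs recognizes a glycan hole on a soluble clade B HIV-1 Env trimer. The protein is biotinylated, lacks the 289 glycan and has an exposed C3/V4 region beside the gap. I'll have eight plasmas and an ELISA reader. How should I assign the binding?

My instinct is to fill the hole and subtract, which would again rest everything on one alteration. Adjoining sites share structure, so spoiling one can spoil both. The added glycan would be my R509H, and C3/V4 binding the unintended casualty, inflating my estimate.

In strain BG505, the 289 knock-in P291S does block C3/V4 antibodies, so escape cannot establish hole specificity. For my trimer that is only a suspicion. To check it, I'll test single glycan knock-ins alongside mutants of the adjoining surface. BG505's panel uses separate 241, 289 and 465 knock-ins, removal of glycans 339, 363 and 392, and changes at 357–360 or 396, but I must choose positions from my own structure. Known hole antibodies should still bind most C3/V4 mutants, and a broadly neutralizing antibody will check folding. Where only the 289 knock-in reduces binding, I'll write "epitope unresolved".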